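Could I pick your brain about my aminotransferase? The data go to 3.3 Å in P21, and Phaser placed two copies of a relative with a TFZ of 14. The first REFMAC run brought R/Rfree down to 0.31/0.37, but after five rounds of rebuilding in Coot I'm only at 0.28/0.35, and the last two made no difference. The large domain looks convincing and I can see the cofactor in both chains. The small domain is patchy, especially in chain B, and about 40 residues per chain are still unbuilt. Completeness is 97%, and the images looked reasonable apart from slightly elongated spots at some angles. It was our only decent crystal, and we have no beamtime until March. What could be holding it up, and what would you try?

My best bet is that the small domain sits differently from the one in your search model and is partly mobile. Aminotransferases open and close, and the two chains may differ. A TFZ of 14 can come from the large domains alone.

Delete the small domains, refine briefly and look for shifted helices in the difference map. Then fix the large domains and search for a trimmed small domain with Phaser or MOLREP, using the relative or an AlphaFold model of your sequence. If only chain A works, copy it into B and fit it as a rigid body.

Next likeliest is overfitting from loose restraints. Refine each domain as a rigid body, then run 40 REFMAC cycles with ProSMART restraints from a high-resolution relative or the prediction. Follow with 20 cycles using jelly body (sigma 0.01) in their place, so the model can relax into your data. Use local NCS and automatic weighting in both runs, and leave out riding hydrogens (MAKE HYDROGEN NO), which tend to raise Rfree slightly at this resolution. Add one TLS group per domain once that settles. Check the sequence register against the prediction, and rebuild using both blurred and sharpened maps.

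The third candidate is the data, and I'd check this first because it takes minutes. Read the AIMLESS and Xtriage reports for anisotropy, bad batches, translational NCS and twinning. Elongated spots could mean a slightly split or disordered lattice, so reintegrate in DIALS or XDS and drop poor wedges if completeness allows. Try STARANISO for strong anisotropy. Use twin refinement only if the L-test and a plausible twin law support it, since it lowers R factors regardless. Keep your existing free flags throughout.

If new density appears after repositioning, keep building, with ISOLDE for awkward stretches. If the data are clean and B stays patchy while A improves, it is probably disordered, so leave those residues out. An Rfree around 0.30 would be respectable here. Meanwhile, use any leftover crystals for microseeding, and try a substrate analogue to close the domain before March.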